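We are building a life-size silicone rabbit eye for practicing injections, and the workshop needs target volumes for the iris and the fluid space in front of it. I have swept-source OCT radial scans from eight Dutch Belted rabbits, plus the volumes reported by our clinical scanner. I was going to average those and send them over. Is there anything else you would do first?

Yes, retrace the scans, or your silicone iris may come out undersized. In pigmented eyes, little light reaches the iris base, and the tip is hard to distinguish from the lens. Automatic boundaries can omit both in every animal, so averaging will not help. Human irises can lose up to about a tenth on average this way, with little effect on the chamber, but do not borrow a human offset for rabbits. With only eight animals, correct them all.

On each slice, give most care to extending the base to its junction with the ciliary body. Then complete the pupil tip and posterior pigment layer, reposition the angle recess at its apex, and repair the anterior lens boundary. Get an independent check, because the base is difficult to place.

For N equally spaced full-width slices, calculate V ≈ (π/N) Σ(A × r) across the 2N halves, where A is traced area and r is its centroid's distance from the scan axis. Revisit any iris that shrinks or chamber that changes by more than a few percent. Send the workshop the corrected averages.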